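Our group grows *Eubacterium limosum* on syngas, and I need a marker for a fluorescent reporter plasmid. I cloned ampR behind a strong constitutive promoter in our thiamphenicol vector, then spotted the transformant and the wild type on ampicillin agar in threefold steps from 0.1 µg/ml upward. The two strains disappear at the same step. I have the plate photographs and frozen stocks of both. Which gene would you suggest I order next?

A spot grows when its cells withstand one particular drug, at one dose, in one medium. Your photographs therefore describe ampR on ampicillin agar and leave its other uses open. In this species it can fail there yet work on carbenicillin plates, and it can protect against a few µg/ml of ampicillin in broth.

Thaw your stocks before ordering anything. Pour carbenicillin at 5, 10, 15, 20, 25 and 35 µg/ml, plus a drug-free plate, and put the strains on opposite halves. Find the lowest dose that clears the wild type and the highest that the transformant tolerates. Expect a narrow window near 15–25 µg/ml, which threefold steps can jump over. If both stop together, add doses just below that step. Titrate both drugs in broth as well, starting at 0.5 µg/ml.

Then try fresh transformants at 20–25 µg/ml carbenicillin beside a no-DNA control and verify the plasmid, because dense spots exaggerate resistance. The evidence for these doses is slim, so adjust them to your readings, and record each drug and medium separately.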